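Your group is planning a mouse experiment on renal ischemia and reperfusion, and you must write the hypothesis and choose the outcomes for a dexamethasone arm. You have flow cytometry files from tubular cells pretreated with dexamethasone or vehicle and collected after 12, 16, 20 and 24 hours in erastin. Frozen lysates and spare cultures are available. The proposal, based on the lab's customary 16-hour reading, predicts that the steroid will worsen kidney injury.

Question 1. What should you calculate before adopting that prediction?

For every replicate and time, divide viability with steroid and erastin by viability with vehicle and erastin. Values below 1 indicate harm, and values above 1 indicate protection. Controls can overtake steroid-treated cells in death, so the customary reading could point your hypothesis the wrong way. Accept reversal only with opposite effects and a treatment-by-time interaction.

Question 2. Which measurements could explain a change of direction?

Assay glutathione, blot for ferritin heavy chain, and measure labile iron in fresh live cultures, early and late, with steroid-only controls. Glutathione loss favors early death, while receptor-driven iron storage may prevail later. That account remains correlative, and reversal is established in just one line. Check it by knocking down ferritin.

Question 3. If late protection appears, what should the mouse protocol say?

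It should allow for reduced tubular death and assess injury, function and inflammation separately. Specify tissue death staining, creatinine and urea, and myeloid infiltration, because sparing tubules need not improve kidney function.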